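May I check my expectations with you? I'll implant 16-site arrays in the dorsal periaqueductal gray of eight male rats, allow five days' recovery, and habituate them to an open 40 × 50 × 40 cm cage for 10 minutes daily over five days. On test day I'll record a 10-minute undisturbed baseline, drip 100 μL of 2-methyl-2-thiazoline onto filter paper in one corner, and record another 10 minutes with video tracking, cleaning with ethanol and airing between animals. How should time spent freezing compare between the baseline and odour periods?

I start with what the video measures, which is lack of movement. A frightened rat produces that, but so does a resting one, and the odour period always comes second. If the compound did nothing, I would expect a habituated rat to explore, groom and gradually settle, giving a modest drift towards immobility. To mimic a real response, that drift would have to become abrupt and sustained just after delivery. That seems unlikely, and tense, crouched freezing can be distinguished from relaxed rest on the footage.

Then I consider the drip itself. An approaching hand could startle the rat, but in an animal handled over five days I would expect orienting or a pause of seconds to tens of seconds. Even 30 seconds is only 5% of the period. By contrast, 2-methyl-2-thiazoline is a potent trigger of innate freezing in rodents, and 100 μL, if neat, is roughly a millimole of volatile compound that will keep evaporating near the animal. Its effect should last minutes. A water drip would help in interpreting neural firing at the moment of delivery, but startle should not decide this comparison.

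I also wonder whether lingering odour could raise the next rat's baseline and hide the difference. After removing the paper, cleaning and airing, any residue should be tiny beside a fresh dose, so at most it would narrow the gap a little.

I expect clearly more freezing during the odour period than during baseline. Baseline freezing should be low, roughly a tenth of the time or less, and should give way, perhaps after brief sniffing and retreat from the corner, to repeated or prolonged bouts totalling several minutes. The amount will vary between rats, but most or all eight should show an increase.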